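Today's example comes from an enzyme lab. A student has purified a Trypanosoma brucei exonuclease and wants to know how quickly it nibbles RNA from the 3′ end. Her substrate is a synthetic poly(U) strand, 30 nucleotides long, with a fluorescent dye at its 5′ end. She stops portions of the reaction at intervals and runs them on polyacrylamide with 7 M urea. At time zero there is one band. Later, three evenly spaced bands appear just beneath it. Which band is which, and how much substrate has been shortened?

Before we count down the gel, ask whether position can be trusted to report length. With tRNA, it sometimes cannot. Threonine tRNA from starved T. brucei loses its three-nucleotide CCA tail and yet runs above the intact molecule on an 8% urea gel. The cause is unsettled, but hairpins that survive in urea may be responsible. Close tRNA bands therefore have to be identified by their ends.

Now look at what she put in the tube. Poly(U) forms no stable hairpins, and her synthetic strands all carry the same dye. Nothing here can compete with length, so we read the gel in the ordinary way.

The band level with the time-zero sample is the 30-mer. Beneath it come 29, 28 and 27 nucleotides. Each molecule has one dye, so fluorescence is proportional to the number of molecules. Subtract background, add up the three product bands, and divide by the sum of all four. Plot that fraction against time, and multiply the early slope by the starting substrate concentration. That gives her initial rate.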